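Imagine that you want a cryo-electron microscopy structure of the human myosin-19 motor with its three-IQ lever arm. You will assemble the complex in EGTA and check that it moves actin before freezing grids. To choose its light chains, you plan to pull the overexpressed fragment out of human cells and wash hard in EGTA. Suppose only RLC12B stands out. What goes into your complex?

Calmodulin goes in too. Your pulldown fails to enrich it, yet this motor needs it for full speed, even in EGTA. Run 1 mM calcium and 1 mM EGTA pulldowns together, each with an IQ-free control, and count hits from either.

Check gliding in EGTA with 4 µM calmodulin, and don't top up RLC12B, because that slows it down. With calmodulin in excess, expect about two calmodulins and one RLC12B per motor. So coexpress both chains, and assemble your complex with calmodulin to spare.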